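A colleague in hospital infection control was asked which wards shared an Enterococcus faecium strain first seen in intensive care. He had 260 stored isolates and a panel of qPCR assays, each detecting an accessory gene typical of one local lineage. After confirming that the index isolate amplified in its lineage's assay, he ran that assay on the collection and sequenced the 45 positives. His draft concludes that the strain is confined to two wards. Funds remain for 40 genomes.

Reopen the 215 negatives, exclude only those that can be positively assigned to another lineage, and sequence what is left. The claim about the other wards currently depends on the absence of one accessory gene. Such genes can be deleted within a clone, particularly when insertion sequences flank them, so a positive index isolate can have almost identical relatives that test negative. Sequencing only positives could never reveal them.

I suggest revising the work in this order.

1. Rank the hospital's lineages by frequency. Look for marker loss in any older genomes that were chosen independently of this screen.
2. Calibrate every assay with known positives and negatives at comparable DNA concentrations. Put the Ct cutoff just beyond the early cluster of true positives and leave intermediate results unassigned, because a false assignment removes a possible match.
3. Reread the original run against that cutoff and retain its positives.
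4. Take the other isolates through the remaining assays, starting with the commonest lineage and stopping at a clear positive.
5. Verify that the unassigned isolates are E. faecium and give them priority for sequencing. Include a few excluded isolates to test the exclusions. The positives are already covered. If funds run out, sample across wards and dates and describe the rest as unresolved.
6. Redraw the ward map using genome-wide distance to the index isolate, ignoring marker status.
7. Report the estimated fraction of the lineage missed, Uf/(P + Uf). P is the number of marker positives, U the number unassigned, and f the proportion of sequenced unassigned isolates in the target lineage. Search missed isolates' raw reads to tell gene loss from failed PCR, as repetitive regions assemble badly.

His conclusion may survive. The evidence for frequent marker loss comes from a single Listeria clone and supplies no rate for this assay. Many unexpected lineages would also make the extra PCRs less useful.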